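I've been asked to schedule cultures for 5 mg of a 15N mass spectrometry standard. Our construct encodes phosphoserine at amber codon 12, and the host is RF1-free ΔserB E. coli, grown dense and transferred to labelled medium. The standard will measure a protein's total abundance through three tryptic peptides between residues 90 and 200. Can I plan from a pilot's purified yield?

Yield records finished chains without showing how they were finished, and a second route can keep such a total up while the first fails. Bacteria lacking their transferrin receptor can still grow on transferrin in plate tests, probably because another transporter catches released iron.

Here, with no release factor 1, near-cognate tRNAs can put ordinary residues at the amber codon. After dense growth, up to 90% of my chains could lack phosphoserine.

But that matters only if my measurement depends on residue 12. Every full-length chain gives the same three labelled peptides, whatever sits there, so misread chains are equally good standards. I'll keep the high-density protocol, divide 5 mg by the pilot's yield per litre, and book shaker space for that volume.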